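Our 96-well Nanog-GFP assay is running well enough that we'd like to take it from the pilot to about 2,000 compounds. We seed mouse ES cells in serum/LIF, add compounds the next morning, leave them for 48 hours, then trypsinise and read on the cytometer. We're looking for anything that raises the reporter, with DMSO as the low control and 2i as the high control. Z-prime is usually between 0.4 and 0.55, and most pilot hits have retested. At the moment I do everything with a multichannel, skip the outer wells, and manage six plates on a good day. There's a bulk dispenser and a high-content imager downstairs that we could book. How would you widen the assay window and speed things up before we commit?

I'd book both instruments, since trypsinising and cytometry are your bottleneck. Dispense into gelatinised 384-well imaging plates, trying 500 to 1,500 cells per well, and transfer compounds by pin tool if available. That's seven plates per replicate, or nine without edge wells. Rest plates for 20 minutes before incubating to even out seeding.

For the window, score the percentage of GFP-low cells, which 2i should nearly eliminate, and compare 48 with 72 hours. Try 1 µM PD0325901 alone as the high control, since the CHIR99021 in 2i can let ERK activity return and limit Nanog. That may not hold in your line, so compare median GFP side by side. Reducing LIF may lower the baseline, but changes which hits you find. Image in PBS with Hoechst to cut background and flag toxicity.

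Before committing, rerun the pilot on two days, aiming for Z-prime above 0.5. If domed colonies segment badly, try laminin. Confirm hits by cytometry, including parental cells to catch fluorescent compounds.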